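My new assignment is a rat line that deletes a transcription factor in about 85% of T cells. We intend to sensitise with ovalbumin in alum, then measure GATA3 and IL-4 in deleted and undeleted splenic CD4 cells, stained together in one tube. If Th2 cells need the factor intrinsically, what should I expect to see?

I can dismiss staining variation, as both populations share a tube. Less comfortably, my benchmark cells get their cue partly from the cells I'm disabling. A self-reinforcing response can fade for everyone once too few participants keep it going.

My first guess was poor mutants beside healthy escapers. But in mice both can fail, probably because IL-4 becomes limiting. For rats given alum I can only suspect the same. If it holds, I'll see two similarly low values, and be tempted to reject a correct hypothesis.

So an intrinsic requirement could produce either a gap or a shared failure. I'll sensitise separate control rats identically, to learn whether the escapers are depressed. If they are, I'll need irradiated hosts rebuilt with equal parts mutant and wild-type marrow, with markers distinguishing both donors from the host. That should lift competent cells from 15% to nearly 60%. After at least eight weeks I'll confirm engraftment, sensitise, and compare donors within each rat, trusting the answer only where wild-type cells respond well.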